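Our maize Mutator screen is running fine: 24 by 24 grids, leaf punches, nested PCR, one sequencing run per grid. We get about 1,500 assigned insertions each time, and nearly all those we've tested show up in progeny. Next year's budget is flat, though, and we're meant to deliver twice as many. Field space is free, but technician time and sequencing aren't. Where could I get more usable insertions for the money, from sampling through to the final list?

I'd enlarge the grids, because plants increase with the square of the side while pools increase only linearly. A 34 by 34 grid holds twice the plants with 68 pools instead of 48, and should give about 3,000 insertions if sensitivity holds. Punching and ear handling still double, so collect straight into pool tubes and barcode the rows. Keep taking row and column punches from different leaves, on opposite sides of the plant, which screens out somatic insertions.

Before committing, downsample an existing run to a half and a third of its reads. If the calls barely change, the bigger grid should fit on one run. Also mix a known carrier at 1 in 34 to check detection, using a weakly amplifying insertion. With plenty of headroom, consider 48 by 48, which fills one 96-well plate.

Next, raise the yield per plant, since you're getting only about 2.6. Choose parents with strong Mu activity, judged by kernel spotting if you have the marker, and favor families that gave the most new insertions. Inherited insertions consume reads, so avoid accumulating them.

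Finally, revisit your discarded calls. Requiring both junctions or a typical read count loses real insertions, because junctions amplify very unequally, even at the two ends of one element. Each behaves much the same across pools, though. So sum both ends, accept one-ended sites, and call those above background in exactly one row and one column. Test 30 or so of the added calls in progeny, including weak and one-ended ones. I'd do this first, as it could add insertions from every grid you've already sequenced.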